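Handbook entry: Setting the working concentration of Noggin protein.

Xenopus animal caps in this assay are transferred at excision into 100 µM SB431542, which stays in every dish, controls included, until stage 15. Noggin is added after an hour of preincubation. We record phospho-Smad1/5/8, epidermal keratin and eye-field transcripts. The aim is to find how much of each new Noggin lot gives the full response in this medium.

A BMP inhibitor's dose response can include a hidden loss of Activin/Nodal–Smad2 activity, which promotes retinal fate in caps. Noggin suppresses both pathways, and truncated type II BMP receptor can do so while blocking BMP only partly. Claims about BMP alone therefore require both phospho-Smad readouts and a Smad2-sparing dose, which may not exist.

Here, SB431542 already blocks that pathway in every dish, so ordinary titration is appropriate.

1. Prepare a twofold Noggin series and a zero from sibling caps, because clutches differ.
2. Divide each phospho-Smad1/5/8-to-loading ratio by that of the zero, to obtain remaining BMP activity.
3. Take the lowest concentration at which suppression and markers plateau, since more only wastes protein.
4. Repeat in fresh clutches, because cap responses are inconsistent between laboratories and need local confirmation.
5. Record the result as Noggin's effect in SB431542 medium, since that is what was tested.

Before exporting this recipe beyond frog caps, try it with and without SB431542. Continuous exposure to both inhibitors can lower eye-field expression in adherent human embryonic stem cells.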